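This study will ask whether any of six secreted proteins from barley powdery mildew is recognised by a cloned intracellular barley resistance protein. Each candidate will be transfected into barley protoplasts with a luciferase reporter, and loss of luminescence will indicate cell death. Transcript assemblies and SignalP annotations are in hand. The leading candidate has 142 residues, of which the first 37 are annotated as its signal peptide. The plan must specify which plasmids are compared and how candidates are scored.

A 37-residue signal peptide is unusually long, so the prediction may include residues needed for stability or recognition. Cutting there could abolish a response that four more residues would preserve. Other effectors are recognised only without their signal peptide, so neither form will be tested alone.

We will obtain every complete spliced coding sequence, run a second cleavage predictor, and build full-length and predicted mature forms. Where predictions disagree or exceed about 30 residues, we will add staggered deletions and any alternative site. The leading candidate will lose 0, 20, 26, 32 or 37 residues. Each deletion of k residues will carry an added start codon, followed by nucleotide 3k + 1 through the native stop.

All forms will share one vector and run beside a known recognised pair. For each, we will divide luminescence with the resistance gene by luminescence without it. A reproducible resistance-dependent drop with any form will count as recognition, and forms will not be averaged together. These lengths rest on few effectors, so negatives will remain provisional pending retesting in resistant and susceptible barley.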